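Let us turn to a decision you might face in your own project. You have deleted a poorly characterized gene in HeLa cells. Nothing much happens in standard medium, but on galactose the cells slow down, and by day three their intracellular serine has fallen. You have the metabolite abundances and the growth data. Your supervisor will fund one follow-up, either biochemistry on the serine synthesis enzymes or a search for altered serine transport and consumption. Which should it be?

To choose, you need to know whether carbon is getting from 3-phosphoglycerate, or 3-PG, into serine. The way to find out is to give these galactose-grown cells labeled glucose for a few minutes.

Most of you would have labeled something already in the dish. But galactose trickles into glycolysis, and glutamine puts little carbon into 3-PG even over days. If the precursor is hardly labeled, faint serine labeling tells you very little. You probably dismissed glucose because it abolishes the phenotype. Think about the timescales, though. The defect took days to develop, and it can still be there half an hour after glucose arrives.

So grow both lines in unlabeled galactose for 72 hours, seeding the slower one more heavily so that cell numbers match at harvest. Run a pilot to find the smallest dose of [U-¹³C₆]glucose that labels 3-PG well. Then add that dose, from a concentrated stock, to the medium the cells are sitting in. Do not wash or refeed them, because that disturbs the state you came to measure. Quench at least three wells per line at 10 minutes, and another set at 30.

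Measure 3-PG and phosphoserine by ion chromatography–MS, and serine by HILIC–MS. Correct for natural abundance, and divide each M+3 signal by the total of M+0 through M+3.

Read 3-PG first. You want it substantially and similarly labeled in both lines. If they differ, dividing the product fractions by the 3-PG fraction roughly compensates. Lean on the early sample if phosphoserine plateaus, and on the late one if serine from the medium dilutes your signal.

Now you can decide. Reduced product labeling, together with accumulated 3-PG and depleted products in unpulsed wells, argues for the enzyme work. Normal labeling makes transport or consumption more attractive, although glucose might have reversed a defect within minutes. This approach rests on narrow evidence, which is why those unpulsed wells matter. And remember that it tells you neither the absolute flux on galactose nor which nutrient normally supplies the carbon.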